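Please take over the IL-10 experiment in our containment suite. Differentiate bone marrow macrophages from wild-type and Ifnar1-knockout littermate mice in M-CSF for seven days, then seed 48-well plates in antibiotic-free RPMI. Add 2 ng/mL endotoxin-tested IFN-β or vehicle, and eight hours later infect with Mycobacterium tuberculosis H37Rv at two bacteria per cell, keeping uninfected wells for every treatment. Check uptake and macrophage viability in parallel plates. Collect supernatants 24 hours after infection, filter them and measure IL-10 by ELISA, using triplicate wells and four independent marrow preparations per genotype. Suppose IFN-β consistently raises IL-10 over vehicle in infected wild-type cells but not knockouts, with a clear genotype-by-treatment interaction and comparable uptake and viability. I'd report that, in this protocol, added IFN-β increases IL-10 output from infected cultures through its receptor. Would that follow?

The cleanest version of this experiment uses cells that see interferon only when you add it. Macrophages infected with H37Rv do not quite meet that condition, because they make their own type I interferon. Knockouts lose that feedback as well as their resting interferon signalling, so the genotypes may differ in IL-10 even with vehicle. That would complicate a direct comparison of their absolute levels, but you compare IFN-β with vehicle within each genotype and then test the interaction. Endogenous interferon could also have saturated the response, but the increase you describe shows that it did not.

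Type I interferon can promote the death of infected macrophages, and pretreatment could alter how many bacteria they take up. Comparable viability and uptake make both unlikely explanations. Bacterial numbers have little time to diverge, since the organism doubles roughly once a day. Contaminating endotoxin could induce IL-10, but the preparation is tested, and the treated uninfected wells would help reveal any stimulation independent of infection. Filtering may remove some cytokine, yet the same handling across samples is unlikely to create an increase confined to treated wild-type cultures.

One could also argue that the knockouts are simply poor IL-10 producers. Their output may well be lower, but for that to mislead you, a modest dose of IFN-β would have to act in wild-type cells through something other than its established receptor, which is implausible. Finally, supernatants cannot show whether infected cells or bystanders made the IL-10, or whether a secondary mediator was involved. Your wording concerns output from infected cultures in this protocol, so it depends on neither distinction, and it makes no claim about synergy with infection or control of the bacteria.

Yes, the conclusion would follow, and I am confident that the remaining risk of misreading that result is low. I would run the experiment as planned and report it in the words you propose.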